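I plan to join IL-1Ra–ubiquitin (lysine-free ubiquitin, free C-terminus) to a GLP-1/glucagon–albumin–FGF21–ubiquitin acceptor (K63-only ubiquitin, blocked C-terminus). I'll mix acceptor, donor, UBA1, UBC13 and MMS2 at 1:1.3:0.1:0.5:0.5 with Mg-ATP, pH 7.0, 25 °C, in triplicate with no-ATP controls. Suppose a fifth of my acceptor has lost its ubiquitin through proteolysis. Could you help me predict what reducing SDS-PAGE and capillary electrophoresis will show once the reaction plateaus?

UBC13–MMS2 joins the donor's C-terminus to K63 of an acceptor ubiquitin. Your lysine-free donor and blocked acceptor limit this to one addition, and acceptor lacking ubiquitin cannot react.

Conversion should therefore plateau at no more than about 80% of total acceptor. On reducing SDS-PAGE, expect the intact acceptor (roughly 100 kDa) to largely disappear, replaced by a conjugate of roughly 125 kDa, close to UBA1. The clipped acceptor will persist about 8.5 kDa below the intact form, alongside roughly 0.5 equivalents of unused donor near 26 kDa. Capillary electrophoresis should show conjugate and clipped acceptor at about 4:1 on a molar basis. No-ATP controls will show no conjugate, and extra enzyme or time will not convert the clipped material.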